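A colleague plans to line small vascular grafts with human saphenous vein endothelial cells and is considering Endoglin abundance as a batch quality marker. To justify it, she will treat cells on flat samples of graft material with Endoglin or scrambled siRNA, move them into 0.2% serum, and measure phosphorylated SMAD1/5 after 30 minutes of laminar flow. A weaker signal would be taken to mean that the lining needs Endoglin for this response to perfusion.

The plan should add both siRNA groups in full medium, containing 20% fetal calf serum and 50 µg/mL endothelial cell growth supplement, sampled after 30 minutes and 24 hours of flow. Matched static samples will show whether any late difference is greater under shear.

The starved assay alone could mislead her. Umbilical vein cells lose signal on knockdown in that assay, but in full medium they show no measurable early loss and a pronounced gain at 24 hours. Whether saphenous cells on graft material follow suit is something her own run must settle.

Why would one knockdown give such different answers? The mechanism hasn't been proved. Endoglin may help capture BMP9/10 when serum supplies little, then become unnecessary once there is enough to saturate the receptor ALK1. Later, it might restrain signaling by shielding ligand from the type II receptor. The late signal in umbilical cells does need ligand, since trapping BMP9/10 with ALK1-Fc effectively eliminates it.

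She should hold off adopting the marker until both full-medium time points are in hand.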